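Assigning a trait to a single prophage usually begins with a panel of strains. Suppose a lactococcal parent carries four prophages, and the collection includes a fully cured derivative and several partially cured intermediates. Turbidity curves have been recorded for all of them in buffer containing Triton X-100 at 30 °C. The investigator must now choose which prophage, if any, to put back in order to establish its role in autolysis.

Mapping requires a condition that separates the parent from the fully cured strain, and the existing curves may not supply it. By permeabilizing membranes, Triton can make an influential prophage appear irrelevant. Removing the detergent while staying at 30 °C may leave lysis too weak to score.

Begin again with those two strains. Distribute washed cells from at least three independent cultures apiece among four treatments: plain buffer and 0.05% Triton, each at 30 and 37 °C. Give particular weight to plain buffer at 37 °C, which promotes lysis without detergent. Measure OD600 at quarter-hour intervals and express lysis as 100 × (1 − OD at time t/initial OD), after blank subtraction. Look within each treatment for a gap that exceeds replicate variation and recurs on a different day. Experience covers only one lineage, so verify which treatment discriminates in yours.

Next, score the intermediates in that treatment. A prophage becomes a candidate when strains lacking it resemble the fully cured derivative, whether that means faster or slower lysis. Restore it and test for parental behavior, because curing can introduce unrelated mutations.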